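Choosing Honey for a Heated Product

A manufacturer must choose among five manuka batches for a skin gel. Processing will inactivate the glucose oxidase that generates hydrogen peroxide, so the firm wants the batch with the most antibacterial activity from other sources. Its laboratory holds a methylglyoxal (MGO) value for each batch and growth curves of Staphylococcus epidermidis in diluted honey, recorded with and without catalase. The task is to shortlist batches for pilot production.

Ranking by the activity surviving catalase could undervalue good batches, because catalase can also weaken MGO. Evidence is limited, so measure this yourself. Test artificial honey matched to each batch's MGO, identically diluted, with and without catalase. Sub-inhibitory manuka mainly prolongs lag, so compare delays relative to corresponding broth controls over 24 hours. The non-peroxide delay lies roughly between the delay in catalase-treated honey and that value plus the hours catalase recovers in the MGO control. This adjustment is unvalidated, so retain batches whose ranges overlap the leader's and retest after processing.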